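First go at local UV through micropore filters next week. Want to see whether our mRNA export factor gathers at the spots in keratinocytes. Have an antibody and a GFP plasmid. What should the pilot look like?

Start with the antibody on untransfected cells, costaining for CPDs to mark the spots. Keratinocytes transfect poorly and overexpressed export factors can mislocalize, so keep GFP for confirmation or in case the antibody fails.

Grow cells on coverslips to about 80% confluence. Rinse with PBS, leave a thin film, lay on a 5 µm polycarbonate filter and give 100 J/m² at 254 nm, checked with a meter. Add medium to float the filter off without scraping the cells. Fix at 5, 30 and 120 minutes, and include a filter-only mock and single-antibody controls.

Run duplicates, fixing one directly in 4% formaldehyde and pre-extracting the other in cold CSK buffer with 0.2% Triton for 2 minutes, since soluble protein can hide a small bound pool.

CPD staining needs DNA denaturation, typically 2 M HCl for 10 to 30 minutes, which can ruin epitopes and GFP fluorescence. Stain your factor and refix before the acid, or use XPC as an acid-free marker at early times. XPC is also your positive control for recruitment.

Compare spot intensity with the remaining nucleoplasm in about 50 cells per condition, watching for depletion too, since transcription shuts down locally. If CPD spots are missing, check the dose and that the lid was off. If XPC gathers but your factor doesn't, try 8 µm pores and the GFP construct.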